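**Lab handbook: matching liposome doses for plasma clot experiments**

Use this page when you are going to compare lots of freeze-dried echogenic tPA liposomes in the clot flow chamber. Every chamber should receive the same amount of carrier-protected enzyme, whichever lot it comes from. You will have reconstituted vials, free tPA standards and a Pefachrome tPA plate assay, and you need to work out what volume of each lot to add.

1. **Prepare four fibrin-free tubes per lot.** Use buffer (A), twofold molar excess PAI-1 (B), 0.5% Triton X-100 (C), and Triton followed by PAI-1 (D). The inhibitor is essential because shielded tPA can cleave Pefachrome. Relying on lysed minus intact activity can undercount it and make you add too much.
2. **Repeat with free tPA.** This tests the inhibitor and reveals Triton's direct effect.
3. **Incubate, dilute and read.** Leave each reagent five minutes at room temperature to act, then measure initial slopes at 405 nm.
4. **Accept B as shielded activity when D and inhibited free tPA are low.** Those controls rule out failed inhibition. If either is high, correct inhibition or lysis.
5. **Check what lysis adds, as labs' findings are mixed.** Divide C by free tPA's C/A. If this clearly exceeds A, begin with the fraction 1 − (A − B)/corrected C, noting that it is unvalidated. Otherwise, use B/A. Log D/C too, since background matters in weakly shielding lots.
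6. **Calculate the volume.** Convert corrected C to stock concentration using the standards, multiply by the shielded fraction, and divide your target dose by the result.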